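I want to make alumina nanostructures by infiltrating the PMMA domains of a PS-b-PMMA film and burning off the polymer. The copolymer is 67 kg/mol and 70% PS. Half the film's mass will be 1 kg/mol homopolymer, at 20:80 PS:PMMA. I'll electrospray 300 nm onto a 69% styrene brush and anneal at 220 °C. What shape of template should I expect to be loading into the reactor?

Best answer. With so much low-mass material present, you can't look up the substrate's behaviour in a table made for copolymer alone. Chain ends tend to be accommodated well at a wall, so the shortest molecules probably crowd there. An arrangement that denies many of them access can lose out, even when the surface chemistry seems to favour it.

Your overall PS fraction is 0.5 × 0.70 + 0.5 × 0.20 = 0.45, low enough to turn this cylinder former lamellar. Neat lamellae need 55–60% styrene to stand, so the table would predict flat sheets on your brush, and you might discard a useful template. But flat sheets would keep your abundant short PMMA off the substrate, whereas upright ones admit both homopolymers.

Expect mostly vertical lamellae, giving a template for alumina walls. The explanation is tentative, but in these heavy blends the neat rules do reverse: on about 70% styrene, cylinders lie down, while well-ordered lamellae can stand through the full 300 nm.

Some compositions give mixed orientations, so check a spare film before infiltration. In grazing-incidence X-ray scattering, look for in-plane peaks at whole multiples of the primary position, with no ring. Horizontal layers can hide behind the beamstop, so also cleave the film and confirm that the walls reach the substrate.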